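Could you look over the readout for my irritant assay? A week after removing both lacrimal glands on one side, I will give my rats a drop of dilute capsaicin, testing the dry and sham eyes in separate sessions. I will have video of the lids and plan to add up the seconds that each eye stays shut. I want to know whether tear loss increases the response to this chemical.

Total closure time suits your question. Splitting a response by timing matters when a filament is used at this stage: dry eyes blink less than sham eyes during pressure but often blink on withdrawal, so a combined count hides the decrease. Your stimulus is a drop, which has no pressing and lifting phases to separate.

Use the same drop and observation period for both eyes, sum the seconds closed, and compare sides within each rat. Describe any increase as a greater capsaicin response, without extending it to mechanical sensitivity. Go ahead with your totals.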